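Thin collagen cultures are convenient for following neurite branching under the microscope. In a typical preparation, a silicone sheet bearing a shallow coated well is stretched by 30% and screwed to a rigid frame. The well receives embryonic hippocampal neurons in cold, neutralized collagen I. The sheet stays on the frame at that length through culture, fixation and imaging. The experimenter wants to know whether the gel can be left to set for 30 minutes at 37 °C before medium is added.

It can, and the ordinary casting procedure applies. Stretched silicone becomes a hazard when it is allowed to recoil around collagen that has already solidified. The resulting compression buckles fibrils and can kill most neurons over three days, although they appear viable in the first hours. Protocols that use recoil to align collagen therefore release the mould at about five minutes, while its contents are partly fluid.

Here the sheet reaches its final length before the collagen is added and keeps that length until the images have been taken. The gel forms in a well whose dimensions never change, so the tension in the silicone does not compress it. There is no release to schedule.

Fill the well, transfer the frame to a humidified incubator, and leave it undisturbed for the planned 30 minutes. Add warm medium gently at the edge to avoid lifting the gel, and continue with routine feeding and viability checks. The fibrils should have little preferred direction, which is acceptable for a study of branching. Neurites can then be traced and their branch points counted in the usual way.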